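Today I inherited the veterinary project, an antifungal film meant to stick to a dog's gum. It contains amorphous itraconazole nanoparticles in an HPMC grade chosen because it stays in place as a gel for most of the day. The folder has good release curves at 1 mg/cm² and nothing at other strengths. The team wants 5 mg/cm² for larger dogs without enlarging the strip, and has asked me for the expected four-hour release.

The gel lasts most of the day, while the particles inside it are made to dissolve quickly. That pairing bothers me with such an insoluble drug. At five times the loading, dissolved drug could build up and precipitate before it leaves, whatever HPMC's reputation as a stabilizer.

My instinct was to scale by the square root and quote the present released mass as a floor. I can't defend that floor. The large-dog strip could deliver less drug than the small-dog strip.

So my first job is to cast 5 mg/cm² and measure it beside 1 mg/cm². I'll add 2 and 3.5 mg/cm² to locate any downturn. The basis for my worry is narrow and comes from curcumin formulations, with precipitation only inferred, so itraconazole needs its own answer.

I need an assay that can see a bad result. Measured payload times area times fraction released, divided by volume, gives 0.2 µg/mL if a 1 cm² piece holding 5 mg releases 2% into 500 mL. I'll prepare standards below that and inject early samples nearly neat. I must also measure solubility in the medium. Unless it comfortably exceeds the full-dose value of 10 µg/mL, I could blame the film for a saturated vessel.

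I'll plot whole curves as both percentage and mass per area. An early plateau or reduced mass will send the leftover gel for drug assay and X-ray diffraction. I'll also time complete disintegration in simulated saliva, taking nine hours as worrying and six as more hopeful, purely as landmarks.

If release collapses, I'll go straight to a faster-disintegrating base, starting with hydroxypropyl starch and then pregelatinized starch. Someone will suggest another plasticizer or a little polyvinyl alcohol, but I don't expect such tweaks to work at high loading. The team may have to give up some residence time. Any starch version will also need content uniformity and storage crystallinity checks before I recommend it.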